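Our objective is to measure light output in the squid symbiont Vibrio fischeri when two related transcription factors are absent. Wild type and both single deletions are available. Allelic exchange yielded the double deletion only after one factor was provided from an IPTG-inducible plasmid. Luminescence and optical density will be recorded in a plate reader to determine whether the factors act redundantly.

A quick reading of uninduced cells could wrongly dismiss redundancy, because leaked protein may sustain normal light output. Difficult construction does not establish that the plasmid must stay.

The primary analysis will use clones cured by passage without antibiotic or IPTG and confirmed by PCR. Parent, plasmid-bearing and cured genomes will be compared. Any additionally mutated gene will be restored in the cured strain and disrupted alone in the parent. Luminescence and growth will be compared with plasmid-free controls in additive-free medium. Depletion, with residual protein measured, is reserved for failure to obtain healthy, unsuppressed clones.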